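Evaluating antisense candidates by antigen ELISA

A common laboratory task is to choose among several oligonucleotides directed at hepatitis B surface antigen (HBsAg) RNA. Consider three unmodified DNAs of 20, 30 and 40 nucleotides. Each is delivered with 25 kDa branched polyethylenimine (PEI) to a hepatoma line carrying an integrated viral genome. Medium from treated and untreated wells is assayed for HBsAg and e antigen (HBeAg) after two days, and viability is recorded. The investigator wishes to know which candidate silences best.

Each candidate needs its own non-targeting complex as a reference. Short DNA and branched PEI together can reduce secreted HBsAg regardless of targeting, leaving viability, HBeAg and viral RNA unchanged. A ranking against untreated wells may therefore reflect length more than silencing.

1. Anticipate the background. At 30-40 nucleotides, expect to lose half the HBsAg or slightly more. Expect a dose-dependent loss at 20 nucleotides and none at 10.

2. Prepare the references. This step matters most. Match each control to its candidate in length, strandedness, backbone, dose and PEI-to-DNA mass ratio. A scrambled sequence reveals the background but does not abolish it. Free PEI, naked oligonucleotide and plasmid complexes lack the activity and cannot substitute.

3. Titrate each pair in parallel. Background from the longer molecules can stay nearly flat across doses, so dilution is an unreliable cure.

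4. Repeat with a second carrier, verifying delivery with a fluorescent oligonucleotide. Prefer a reagent whose control remains close to untreated values.

5. Compute specific knockdown as 1 − T/C, with T the targeting signal and C its matched control. Suppose T is 36% of untreated and C is 45%. The apparent 64% knockdown becomes 20%. Because the formula assumes multiplicative effects, present T and C as well.

6. Measure target RNA and HBeAg. A candidate that degrades RNA should lower its transcript relative to the control and work in both carriers. A fall confined to HBsAg and to PEI implicates the complex. Do not normalize to HBeAg until it is shown to be stable, since both antigens can fall in infection and viral plasmid models.

These expectations rest on limited evidence, chiefly from one producer line, and should be confirmed with local controls. They are untested for linear PEI, siRNA and modified backbones. Impaired assembly or release of subviral particles is a possible but unproven explanation.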